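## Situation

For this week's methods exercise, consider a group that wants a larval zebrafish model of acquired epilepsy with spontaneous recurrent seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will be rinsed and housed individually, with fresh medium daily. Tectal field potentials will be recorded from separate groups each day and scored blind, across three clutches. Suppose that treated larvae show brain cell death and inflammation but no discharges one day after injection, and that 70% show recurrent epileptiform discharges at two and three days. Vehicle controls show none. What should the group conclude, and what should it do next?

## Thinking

The figure of 70% counts larvae with discharges during a recording. For it to measure acquired epilepsy, the events must be neural, result from the treatment, and arise from a lasting change in the brain after the convulsant has stopped acting.

Injection injury, mounting and electrode damage are poor explanations because vehicle controls show nothing. Blind scoring and three clutches make observer bias or an unusual family unlikely. Recording separate groups also excludes damage from repeated electrode placement.

The absence of the convulsant has not been established. Rodents clear most kainic acid well before their chronic seizures appear, but that timing need not transfer to a larva with an immature kidney and gills. A charged molecule injected inside the body may escape poorly through the skin, and rinsing removes only what is already outside. With a molecular mass of about 213, a dose of 5 mg/kg corresponds to roughly 25 micromolar if evenly distributed, which can excite neurons. Retention of even a fraction could matter.

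The quiet first day argues somewhat against this, since drug levels should be higher then, and it resembles a latent period. However, strong exposure could silence an injured network through depolarization block, with discharges emerging as concentrations fall. Slow redistribution or rapid brain maturation could also delay the response. Cell death and inflammation would be expected under either interpretation.

A glutamate antagonist would not settle the matter, because it could suppress true epileptic activity too. Measuring the remaining drug is more direct. Its disappearance before discharges begin would strongly support spontaneous seizures, whereas persistence at active concentrations would leave them possibly provoked, without ruling out epilepsy.

The group can conclude with confidence that the injection causes brain injury and delayed epileptiform activity, but continuing exposure is a substantial risk to the stronger claim. It should next measure kainic acid by liquid chromatography and mass spectrometry in pooled heads from rinsed larvae, shortly after injection and on each recording day, before calling the seizures spontaneous.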